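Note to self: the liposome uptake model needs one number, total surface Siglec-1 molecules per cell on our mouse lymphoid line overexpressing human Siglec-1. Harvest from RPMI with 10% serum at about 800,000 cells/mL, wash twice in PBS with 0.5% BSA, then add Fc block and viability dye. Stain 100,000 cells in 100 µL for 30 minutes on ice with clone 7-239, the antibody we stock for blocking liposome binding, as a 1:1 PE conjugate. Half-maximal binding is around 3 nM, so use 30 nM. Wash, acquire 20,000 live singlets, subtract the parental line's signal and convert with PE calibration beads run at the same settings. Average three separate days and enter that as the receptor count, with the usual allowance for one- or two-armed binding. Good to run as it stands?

An overexpressing line could exhaust the antibody, so we start there. Our 100 µL at 30 nM contains 3 pmol, or about 18 million antibodies per cell, comfortably above even a few million receptors. With half-maximal binding at 3 nM, we expect about 91% occupancy at equilibrium, a small shortfall beside the twofold allowance for binding with one or two arms. Ice limits internalization, the 1:1 conjugate suits PE beads, and Fc block with parental subtraction handles background.

The beads, however, report all their PE, while a receptor is counted only if the antibody can reach it. We chose a clone that blocks liposome binding, so its epitope probably lies at or near the sialic acid binding site. A lymphoid cell carries abundant sialylated glycans that can occupy that site from the same membrane. Each interaction is weak, but their local concentration is high and washing does not remove them. The parental line has no human Siglec-1 to be masked, so subtracting it cannot reveal this, and three days could simply reproduce the same undercount.

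Siglec-1 is long and holds its binding site farther from the membrane than other Siglecs, and a tight antibody may outcompete those glycans. Still, we cannot assume either is enough on this engineered line, and we have not established that the 3 nM value applies to all its receptors. Masking remains a risk of unknown size, and it matters because the model needs the total. I am confident it merits one extra comparison, without predicting that the count will rise.

Before entering a number, we should stain sialidase-treated and mock-treated cells side by side, with the parental line treated likewise, and confirm desialylation with a lectin stain. If the corrected signals agree, we run the protocol as written. If treatment raises the signal, we take our three-day average from the treated cells.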